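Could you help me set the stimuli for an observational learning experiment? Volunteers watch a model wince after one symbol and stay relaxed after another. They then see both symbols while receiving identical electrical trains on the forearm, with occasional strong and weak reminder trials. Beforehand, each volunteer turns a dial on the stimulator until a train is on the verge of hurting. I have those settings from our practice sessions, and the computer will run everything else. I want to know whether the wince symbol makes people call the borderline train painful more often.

Make the test train substantially weaker than the one they dial in. A self-set stimulus can hurt considerably more when it arrives unpredictably among painful trials. Even with a target below threshold and a shortened train, roughly three quarters of test trials may hurt, leaving little room for the symbol to add anything.

1. Teach a scale on which −50 means no sensation, 0 means pain threshold and +50 means the worst imaginable pain.
2. Show a third, neutral symbol during dial setting so that it resembles testing.
3. Have volunteers bring a five-pulse train to −5 or lower, using 0.5 ms pulses separated by 5 ms.
4. Keep that current, and start with one pulse for weak reminders, seven for strong reminders and at most three for tests.
5. Rehearse the real session, with the computer scattering tests among reminders. This step matters most. Find the fraction of test ratings above zero for each symbol, and average the two fractions. You want about 50%. Mean ratings can mislead, because a few points of overshoot turn most answers into "painful."
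6. If the average is too high, try two pulses or a target of −10. Neither adjustment has been validated, so rehearse again, and lengthen the strong train if it stops hurting.
7. Reset the dial between blocks, always giving both symbols the same test train. Log current, mean rating and fraction painful for each block. Resetting follows drift but carries the same bias. If current and ratings climb together, suspect that volunteers are turning the dial further than habituation warrants.

Estimate learning as each person's fraction painful with the wince symbol minus that with the relaxed symbol. Distance from 50% also reflects calibration.

The evidence is limited to healthy young adults with vibration cues, and the roles of control, predictability and sensitization are unresolved. Let your rehearsals determine the size of the reduction.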